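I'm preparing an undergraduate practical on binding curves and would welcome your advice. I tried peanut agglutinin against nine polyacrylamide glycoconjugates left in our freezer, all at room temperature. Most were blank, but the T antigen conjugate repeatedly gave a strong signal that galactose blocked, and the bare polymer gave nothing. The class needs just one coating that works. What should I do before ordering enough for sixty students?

Screening one carrier's conjugates is the common shortcut, and its weakness is that some blanks may be ligands that would bind if presented differently. That would matter if you were declaring which sugars the lectin rejects. You need only one working coating, however, and you have a reproducible, inhibitable hit.

Order that same T antigen product, with no albumin panel or cold incubation. Rehearse a dilution series spanning background to plateau, retain the bare polymer and galactose controls, and write those conditions into the handout.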